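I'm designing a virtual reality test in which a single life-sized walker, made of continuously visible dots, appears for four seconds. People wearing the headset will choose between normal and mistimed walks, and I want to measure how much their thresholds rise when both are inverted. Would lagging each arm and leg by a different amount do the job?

Make different lags for the joints within each limb your default. For fighting pairs in short-lived dots, that roughly doubles thresholds under inversion, while lagging whole limbs leaves them about equal. The contrast isn't established for displays like yours, so interleave both versions, using the same three offsets either within each of three limbs or one per limb. Find the offset spreads giving 75 percent correct and compare inverted-to-upright ratios. If the within-limb ratio is reliably larger, the choice matters in your headset too, so keep that version.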